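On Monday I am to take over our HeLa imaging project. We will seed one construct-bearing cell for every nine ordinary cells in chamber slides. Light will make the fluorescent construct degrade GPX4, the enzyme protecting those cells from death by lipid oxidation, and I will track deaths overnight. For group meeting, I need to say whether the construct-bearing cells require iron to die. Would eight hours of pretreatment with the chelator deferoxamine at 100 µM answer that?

Triggered HeLa cells in this system die despite 100 µM deferoxamine, even with an eight-hour head start, although spread to their neighbors drops. The chelator 2,2′-bipyridyl at 100 µM keeps both alive. Poor access to iron inside cells is the likely reason for deferoxamine's failure, but that is unproven. Either way, I can't take that failure to mean iron is irrelevant.

Other groups' results don't all agree, so I want both chelators tested in my hands. I need six conditions on one slide: vehicle, deferoxamine and bipyridyl, each lit and dark, with DMSO solvent at 0.1% throughout. I'll try a 45-minute preincubation and leave the drugs on.

I must locate the fluorescent cells first, because their label will disappear. They are only a tenth of the culture, so neighbors would dominate a combined count. Each population gets its own death curve and area under it.

If bipyridyl alone rescues them, I'll verify GPX4 loss and, given that it binds other metals, seek matching protection from the lipid antioxidant ferrostatin-1 at 3–5 µM. I'm booking the microscope for all six conditions.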